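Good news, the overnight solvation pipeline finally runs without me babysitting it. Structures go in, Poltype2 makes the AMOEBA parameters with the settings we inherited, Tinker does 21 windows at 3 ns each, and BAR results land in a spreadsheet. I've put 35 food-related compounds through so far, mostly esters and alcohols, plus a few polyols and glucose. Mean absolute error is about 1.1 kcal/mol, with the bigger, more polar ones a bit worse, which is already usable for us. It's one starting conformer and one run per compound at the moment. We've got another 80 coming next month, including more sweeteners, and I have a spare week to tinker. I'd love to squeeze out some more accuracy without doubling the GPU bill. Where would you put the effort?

I'd spend the week on the parameters for the polyols and sugars, especially their hydroxyl quadrupoles and the conformers used to fit them. Gas-phase optimization favors internal hydrogen bonds, and multipoles fitted to one folded structure can transfer poorly to water. That will matter more with the sweeteners.

First, take a day to separate parameter error from sampling error. Run glucose, two polyols and an ester from three different conformers each, keeping the parameters fixed. A spread above about 0.5 kcal/mol points to sampling, while agreement on the wrong answer points to parameters. Check the reference values too, since those for sugars and larger polyols are often indirect estimates.

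Your settings probably scale hydroxyl oxygen quadrupoles to 0.7, which suits small alcohols but weakens glucose's hydration by roughly 1 kcal/mol per hydroxyl. If so, divide every component of those quadrupoles by 0.7 for glucose, and leave the small alcohols alone. The benefit is uncertain for polyols and other sugars, so run a few both ways against independent data.

If the runs agree but errors remain, refit the electrostatic potential over three to five conformers, including extended ones, at MP2/aug-cc-pVTZ where affordable. Check that your inherited settings don't use a cheap basis set or skip torsion fitting, then refit the hydroxyl and backbone torsions. This mainly costs CPU time. If even the simple alcohols share an error that grows with hydroxyl count, look at the hydroxyl van der Waals assignments instead, keeping some compounds out of any tuning as a test.

If the runs disagree, give flexible compounds three starts at 1 to 2 ns per window, drawn from a 20 to 50 ns simulation in water. Extend any gas-phase leg generously, since it is cheap and easily trapped. Glucose's anomers won't interconvert, so run both and combine them using their aqueous populations, about 36% alpha and 64% beta.

You can probably pay for this with the easy compounds. Reanalyze your esters and alcohols using only the first 1.5 ns of each window, and if they move by less than 0.1 to 0.2 kcal/mol, halve those runs.

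Before the next batch, add a flag for ionizable compounds. Acesulfame, saccharin and cyclamate are anions in water, and aspartame is largely zwitterionic, so they need separate treatment.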